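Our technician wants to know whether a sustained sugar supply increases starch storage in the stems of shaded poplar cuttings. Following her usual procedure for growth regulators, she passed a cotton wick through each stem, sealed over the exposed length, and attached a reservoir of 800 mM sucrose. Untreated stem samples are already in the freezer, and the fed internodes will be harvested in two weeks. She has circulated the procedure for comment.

Unchanged starch would be uninterpretable with this setup. Once sucrose reaches about 300 mM, even protected wicks can accumulate crystals, stranding sugar outside the plant. I recommend staying at 800 mM and feeding through a cut leaf stalk. Roses are fed through the rachis of a compound leaf, and the equivalent in poplar is the petiole. Remove the blade, submerge the attached stalk immediately, and replenish the liquid as needed. Take off another 0.5 cm at the one-week mark. This adaptation needs piloting, with uptake checked by weighing reservoirs and subtracting evaporation.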